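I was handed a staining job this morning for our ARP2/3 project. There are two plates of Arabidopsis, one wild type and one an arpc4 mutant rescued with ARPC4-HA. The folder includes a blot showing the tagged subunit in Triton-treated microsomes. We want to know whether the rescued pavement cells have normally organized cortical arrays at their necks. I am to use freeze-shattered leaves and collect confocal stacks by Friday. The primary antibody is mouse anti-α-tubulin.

Ordinarily I would fix in aldehydes, shatter and permeabilize with Triton. The weakness of that routine is that ARP2/3 can be extracted afterward, even when it withstands Triton in microsomes. If I were localizing the HA tag, I would crosslink with MBS ahead of the aldehydes and again alongside them.

But my antibody recognizes tubulin. The arrays in question are microtubules, which formaldehyde with glutaraldehyde preserves well. Whether ARPC4 stays in the fixed cell has no bearing on that signal, so the ordinary routine is right.

1. I will prepare PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, adjusted to pH 6.9.
2. I will put freshly cut leaves into PEM containing 2% fresh formaldehyde, 0.5% glutaraldehyde and 0.05% Triton for an hour. This stays at room temperature, since chilling live tissue can disassemble microtubules.
3. I will rinse them twice for ten minutes in PEM plus 0.05% Triton.
4. After blotting, I will sandwich them between slides, freeze them in liquid nitrogen and fracture them between chilled blocks.
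5. The fragments will get an hour of gentle shaking in PBS plus 0.1% Triton, then two five-minute rinses in PBS plus 0.05% Triton and 50 mM glycine.
6. I will block with BSA and apply anti-tubulin overnight at 4°C.
7. Tomorrow I will rinse, incubate with fluorescent anti-mouse antibody, rinse again and mount.

A sample without primary will show me the background, including any glutaraldehyde fluorescence. I expect some completely dark cells, because antibodies only enter where the wall has cracked, and I will leave those out of the scoring.

Both lines will go through together, using leaves of the same age and the same confocal settings. Once I have seen continuous, well-preserved microtubules in each, I can measure their alignment at the necks across several plants.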